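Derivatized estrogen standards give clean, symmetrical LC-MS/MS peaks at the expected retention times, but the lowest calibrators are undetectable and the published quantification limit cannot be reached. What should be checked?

I would check derivatization yield first, then the source settings for the derivative. Good peak shape and retention suggest that the chromatography is fine, but a reaction that converts only a tenth of the estrogen still gives a beautiful peak.

The quickest test is to derivatize a high standard, dilute it to the lowest calibrator concentration in derivatized reagent blank, and inject it beside that calibrator prepared normally. If only the diluted one appears, you have losses or poor conversion at low levels. If both are missing, look for generally poor yield, tuning or suppression.

- Conversion may be incomplete. Look for leftover parent in a high standard in negative mode, and repeat with fresh reagent and buffer. For dansyl chloride, typical conditions are equal volumes of 1 mg/mL reagent in acetone and 0.1 M sodium bicarbonate at pH 10.5, heated at 60 °C for 5 to 10 minutes. If you have replaced the buffer with DMAP to avoid salts, try quinuclidine in acetonitrile and check absolute areas against the buffered reaction, since DMAP can give less product from estradiol with dansyl or pyridine-3-sulfonyl chloride.
- Published settings may not suit your instrument. Optimize the transitions and collision energy on the derivative, then the source temperature and gases at your LC flow rate.
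- Excess reagent or salt may suppress ionization, even in neat standards. Compare the same dilution in clean solvent and in reagent blank. If the blank lowers the response, extract the derivative before injection and divert the early eluent to waste.
- Trace amounts may be sticking to surfaces. Prepare fresh working standards in methanol in glass, and keep at least 50% organic in the final solution if peak shape allows.

Also compare the amount on column at the paper's limit with yours, since a limit quoted per mL of serum often includes a substantial concentration step. Check your stock dilutions while doing that calculation.

If everything passes, your instrument may simply be less sensitive. Extract more sample, reconstitute in less or inject more, then validate your own limit, aiming for precision and bias within 20%.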